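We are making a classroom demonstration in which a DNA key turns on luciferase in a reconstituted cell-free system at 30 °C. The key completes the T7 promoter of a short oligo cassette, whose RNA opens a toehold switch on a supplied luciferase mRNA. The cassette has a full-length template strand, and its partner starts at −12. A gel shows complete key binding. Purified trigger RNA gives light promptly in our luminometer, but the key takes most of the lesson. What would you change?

Your prompt response to purified RNA points to trigger production as the bottleneck. When your key binds, it leaves a nick at −12 in the non-template strand. Such a promoter transcribes at very roughly half speed even when fully assembled, so a good gel cannot clear it and extra key is unlikely to help. With the nick on the template side, it should approach intact performance.

Reorder the cassette with an uninterrupted non-template strand running from an upstream docking arm to the end of the trigger region. Anneal it to a template strand whose 3′ end sits at −12. Make a new key that binds the arm and fills in the remaining template bases, and use at least as much key as cassette.

Read the old, new, intact and keyless cassettes continuously in a single batch of mix, comparing onset and time to half signal. Translation adds its own delay, so the total wait may shrink by less than half. The evidence for the size of the effect is narrow, so rehearse in your mixture before fixing the lesson plan.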